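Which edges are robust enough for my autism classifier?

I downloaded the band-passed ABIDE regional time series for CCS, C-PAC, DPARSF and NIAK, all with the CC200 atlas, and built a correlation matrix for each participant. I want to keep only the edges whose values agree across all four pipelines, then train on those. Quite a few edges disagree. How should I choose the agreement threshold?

Most people would compute an intraclass correlation per edge and keep the top scorers. That assumes all four inputs were band-passed, but ABIDE's "filtered" NIAK series duplicate its unfiltered ones, whereas the other three really are filtered. Your score would partly select for insensitivity to filtering.

Check your own copy before setting any threshold. Fetch the unfiltered variants and calculate max|filtered − unfiltered| per participant and pipeline. Zero means the option did nothing. Then plot spectra using each site's repetition time. Strong attenuation above 0.1 Hz shows that the filter ran, while missing low frequencies could just reflect drift removal.

Next, put all the unfiltered series through one filter, convert correlations with z = arctanh(r), and see how much within-participant disagreement remains. Expect filtering to account for a few hundredths in z, although that guide rests on one release.

If a pipeline still stands apart, subtract its mean between-network correlation from its mean within-network correlation. A value near zero calls for checking region order and alignment before that pipeline vetoes any edges. Then tune your threshold on the matched data, within training folds.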